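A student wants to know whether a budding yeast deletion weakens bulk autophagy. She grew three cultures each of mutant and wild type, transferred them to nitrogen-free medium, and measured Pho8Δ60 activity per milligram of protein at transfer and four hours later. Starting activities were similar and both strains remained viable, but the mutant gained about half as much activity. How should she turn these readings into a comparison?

Let S be activated enzyme per unit protein. Autophagy supplies it at flux F, while growth at rate μ spreads it through new biomass. Neglecting enzyme breakdown gives

dS/dt = F − μS.

In dividing cultures, S levels off at F/μ, which equals F × doubling time / ln 2. With a 90-minute doubling time, only about two hours of delivery are retained. That is how modest constitutive autophagy can disappear into background in rich medium, and why a negative result there calls for a hydroxyurea arrest.

Her cells, however, spent the measurement interval without nitrogen, and such cells barely grow. Setting μ near zero and integrating gives

S(4 h) − S(0) ≈ average F × 4 h.

The increase therefore tracks cumulative delivery, and subtracting the starting reading removes constant background. No arrest is needed.

She should calculate the increase for each culture, divide the mutant mean by the wild-type mean, and report the ratio with its uncertainty across replicates. The ordinary reading holds: the deletion roughly halves starvation-induced bulk autophagy.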